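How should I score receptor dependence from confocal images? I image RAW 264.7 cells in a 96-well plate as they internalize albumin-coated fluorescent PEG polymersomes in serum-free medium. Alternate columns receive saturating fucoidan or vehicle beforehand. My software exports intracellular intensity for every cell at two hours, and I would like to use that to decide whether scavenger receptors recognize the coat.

Each cell's brightness reflects particles entering by every route, and fucoidan can push that total both ways. It blocks scavenger receptors, yet at saturation it also stimulates uptake of uncoated polymersomes in these cells. Equally bright columns could therefore conceal blockade.

Repeat the plate with uncoated particles under both treatments. Subtract matching particle-free intensities and compute fucoidan/vehicle ratios of the medians for each biological replicate. Judge the coated ratio against the uncoated one, testing the coating-by-treatment interaction on log intensity. Coated falling while uncoated rises supports recognition. No established correction factor can replace those wells.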